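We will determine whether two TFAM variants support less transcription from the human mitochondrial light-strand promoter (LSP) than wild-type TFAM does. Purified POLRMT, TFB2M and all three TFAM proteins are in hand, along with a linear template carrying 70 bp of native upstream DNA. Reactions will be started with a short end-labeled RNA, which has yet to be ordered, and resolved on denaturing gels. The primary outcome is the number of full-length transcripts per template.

The primer will be the trinucleotide matching +1 to +3, labeled on its 5′ phosphate. Although its three bases are identical, it extends efficiently and specifically. The dinucleotide slips and can add the +4 nucleotide prematurely, forming a dead end. The +2 to +4 trimer looks better anchored but primes poorly. Either alternative should understate promoter output, by an amount that has not been established.

Because the evidence for this choice is qualitative, we will check it first. The repeated nucleotide alone should give no ladder, the +4 nucleotide alone should add one base efficiently, and all four unlabeled NTPs must give run-off of the expected length.

Reactions will contain 100 nM template and 1 µM each of POLRMT and TFB2M. We will raise primer until yield plateaus, keeping it in excess over product. Each TFAM protein will be titrated, since excess inhibits, and samples will be taken within the linear phase, typically 5–15 minutes.

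With unextended primer retained on the gel, primed transcripts per template will equal total primer concentration × run-off counts ÷ total lane counts ÷ template concentration.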